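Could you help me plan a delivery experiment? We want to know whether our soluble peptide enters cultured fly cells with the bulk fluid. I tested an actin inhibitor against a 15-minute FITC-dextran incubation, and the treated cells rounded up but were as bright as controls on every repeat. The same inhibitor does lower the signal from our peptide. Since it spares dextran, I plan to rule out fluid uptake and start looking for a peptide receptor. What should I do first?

A dextran image is produced by two competing flows. Vesicles bring fluid in throughout the incubation, while recycling returns some to the medium, sometimes more than a third within five minutes. With entry rate J and efflux constant k, a simple model gives F(t) = (J/k)(1 − exp(−kt)).

An actin inhibitor can reduce both flows, as Latrunculin A does in S2R+ cells. If yours halved entry and stopped exit, with a control k of 0.2 per minute, the two groups would look identical at about eight minutes. Repeating the assay would simply reproduce that match. You therefore cannot yet say that the drug spares fluid entry, and your receptor search rests on that claim.

Start by giving 1–2 mg/mL dextran for just one minute, with a separate timer for each dish. This is the decisive measurement. Fix weak signal with better detection or more dextran, because extra time brings the ambiguity back. Alongside it, run 3-, 5- and 10-minute incubations, arranged so that drug exposure always totals 30 minutes including the dextran.

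Next, fill untreated cells with dextran for around two hours. Wash them, transfer them to unlabeled medium containing inhibitor or vehicle, and sample frequently for five minutes. Take the initial fraction lost per minute as k, and cut your shortest pulse further if it exceeds 0.2/k. Leave a margin, as prolonged loading can understate early recycling. Treat all fixed samples with 30 mM ammonium chloride so that acid quenching is not mistaken for release.

Finally, confirm that the controls rise roughly linearly at the earliest times, and graph the inhibitor-to-vehicle ratio against time. If it starts low and climbs, and the chase shows slower release, the drug inhibits entry and exit, and fluid uptake remains a candidate for your peptide. These timings have little support beyond one cell line, so trust your own time course.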